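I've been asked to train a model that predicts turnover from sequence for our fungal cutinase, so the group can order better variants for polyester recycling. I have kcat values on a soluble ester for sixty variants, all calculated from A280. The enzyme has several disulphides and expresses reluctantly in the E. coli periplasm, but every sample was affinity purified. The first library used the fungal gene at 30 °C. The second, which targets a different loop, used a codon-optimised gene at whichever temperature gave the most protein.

I should get the variants onto one gene background and one expression temperature before using their kcat values as training labels. In an awkward folder, those two choices can shift apparent kcat severalfold with no change in protein sequence, and even purification through the active site may leave that shift intact. Because each library targets its own region, the model could learn production history as a loop effect. Random cross-validation would reward the mistake.

I'll ask for the parent from both genes at both temperatures. That tests an effect for which the evidence is still slim and from another enzyme, and lets us choose conditions by specific activity. Mismatched variants then get remade under those conditions, with a common host, induction and purification, and bigger cultures where needed. Independent preparations will show me the noise floor. If titration is feasible, the labels will be Vmax/[active sites].

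Meanwhile, I'll model only within matched subsets and flag comparisons between them as confounded. I won't rescale one library to the other, because variants needn't all respond in the same direction.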